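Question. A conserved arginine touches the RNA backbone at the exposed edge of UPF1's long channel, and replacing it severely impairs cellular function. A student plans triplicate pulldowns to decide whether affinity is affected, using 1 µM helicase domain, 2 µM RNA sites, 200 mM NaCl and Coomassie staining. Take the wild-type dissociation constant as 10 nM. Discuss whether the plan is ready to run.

Model answer. The comparison rests on one very favourable condition. Wherever a response levels off before the activity behind it does, substantial damage can go unseen. A mildly weakened bacterium, for instance, can kill insects as quickly as its parent, probably because the dose still overwhelms them, and the difference appears only at a lower dose.

Here the dose is RNA, at 200 times the dissociation constant. Wild type would be 99% bound before washing, and a tenfold weaker mutant 92%. Three concordant replicates could therefore support a false claim of unchanged affinity.

The plan needs amending. Neither conservation nor a strong phenotype guarantees a faint band, since the many remaining contacts probably keep the mutant bound at these concentrations. Results differ among laboratories, so the student should check this mutant quantitatively, either by titrating protein against trace RNA in a gel shift or by measuring association and dissociation rates with biolayer interferometry.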